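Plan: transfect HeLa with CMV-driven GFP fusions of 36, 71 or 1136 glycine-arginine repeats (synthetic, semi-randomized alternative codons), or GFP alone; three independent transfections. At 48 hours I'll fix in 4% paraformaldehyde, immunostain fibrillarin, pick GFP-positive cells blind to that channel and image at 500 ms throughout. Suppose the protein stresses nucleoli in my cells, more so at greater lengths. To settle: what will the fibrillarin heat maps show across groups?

Fibrillarin concentrates in the dense fibrillar component of active nucleoli. Arginine-rich repeat proteins accumulate in nucleoli, and under stress fibrillarin loses its normal concentration there. With exposure fixed at 500 ms, unsaturated pixels and one colour scale, the maps can be compared directly.

Could the repeat RNA cause this instead? That concern applies to native GGGGCC repeats, which form G-quadruplexes and foci that bind nucleolar proteins. Semi-randomized codons break up that sequence while keeping the peptide, so the RNA is an unlikely cause here. GFP alone covers transfection and CMV-driven expression, and blind selection keeps me from favouring dim nucleoli.

GFP-only cells should therefore show compact, intense nucleolar hot spots against a cool nucleoplasm. Repeat-expressing cells should show cooler, less sharply defined spots, possibly with some signal displaced to the nucleolar rim or nucleoplasm. The change should be mildest at 36 repeats, greater at 71 and strongest at 1136. Individual cells will overlap because expression varies, but that order should emerge across the three transfections.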